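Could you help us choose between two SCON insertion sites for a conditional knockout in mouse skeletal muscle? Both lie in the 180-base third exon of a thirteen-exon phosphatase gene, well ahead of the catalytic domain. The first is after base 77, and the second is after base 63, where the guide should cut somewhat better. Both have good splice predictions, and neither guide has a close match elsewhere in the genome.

Off-target cutting often decides such choices, but your guides are equally clean on that count. I'd give more weight to how much exon each design leaves between a new splice donor and the next natural intron. A donor can ignore the acceptor supplied with it and use the following one, so that this leftover stretch is treated as intron. Its length then determines whether the rest of the message is still readable.

Your first site leaves 103 bases, and your second leaves 117. Cre removes SCON's branch point but spares its donor, which could join exon 4 and discard the stop codons you were counting on. At the second site, that deletes exactly 39 residues and keeps the catalytic domain. You could have fully recombined muscle with a working phosphatase, and conclude that the gene doesn't matter. At the first, the same event shifts the frame.

Take the first site, after confirming that joining base 77 to exon 4 gives an early stop. Good splice scores don't exclude skipping, which at a susceptible locus can affect some transcripts before Cre and virtually all afterwards. Different labs see different outcomes, and we don't know how common it is, so examine the finished line.

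In wild-type, unrecombined and recombined muscle, run qPCR from the 103-base portion into exon 4, together with a distant assay, which alone could look normal. Normalise each to wild type. If the local junction is lower before Cre, treat the allele as possibly weakened and phenotype wild types as well as Cre-negative littermates. After Cre, look for loss of that junction and, if you have an antibody, of the protein.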